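# Choosing nursery pretreatments for stony seed

A pretreatment that wins in closed Petri dishes can fail in watered, draining soil. In Cordia boissieri, whose seed sits inside a stony endocarp, gibberellic acid (GA) alone ranks first in dishes but shows no clear gain over untreated seed in outdoor containers. There, expect about one seed in ten to emerge with GA alone, and about half with sulfuric acid plus GA plus indole-3-butyric acid (IBA). Dishes would lead you to discard that combination, because in them adding either acid or IBA to GA lowers germination.

The cause is not established. Watering may leach GA away unless acid has made the endocarp more porous, or outdoor heating and drying may crack acid-weakened endocarps. IBA powder may promote mold in wet dishes. An effect of time in storage on the rankings has not been ruled out, so test the lot you are about to sow.

The reversal is known for one seed collection, site and season. It is not established for other stony species or other lots, and acid plus GA without IBA is untested in soil. Dishes do give the right answer for the hard-coated legume Ebenopsis ebano, which needs only 50 minutes of acid in either setting.

For C. boissieri in containers, use the full combination. These doses work, though they are not proven best. Keep this order, because acid would destroy the hormones and soaking would wash off the powder.

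1. Coat the seed with 95% sulfuric acid for 120 minutes without stirring. Neutralize in an agricultural lime bath, wash and dry.
2. Soak in 100 mg/L GA3 for 24 hours at room temperature, stirring twice, then drain and dry.
3. Coat with powder containing 3% IBA by mass.
4. Sow one seed per draining container, keep in full sun and water every two days.
5. Count emergence for at least two months. Expect treated seed to take about a month, and untreated seed about two weeks longer.

Before dropping a component, run this check. Start untreated, GA, acid-plus-GA and full-combination groups simultaneously in dishes and production containers, about 70 seeds each. If acid plus GA matches the combination in soil, drop IBA. If GA alone does, drop acid too. If rankings agree, dishes suffice for that lot; otherwise follow soil. If nothing germinates, test viability.

If you cannot run the check, give C. boissieri all three treatments.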